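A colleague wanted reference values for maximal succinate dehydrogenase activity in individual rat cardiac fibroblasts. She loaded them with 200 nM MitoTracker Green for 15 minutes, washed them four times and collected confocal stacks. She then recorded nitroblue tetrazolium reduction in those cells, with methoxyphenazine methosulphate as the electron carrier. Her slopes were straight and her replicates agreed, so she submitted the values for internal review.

Reporting these values as native capacity would probably set the reference too low. This loading can depress the enzyme's measured activity even after extensive washing, and an artificial carrier offers no protection. A partly inhibited enzyme can still give straight, reproducible slopes.

The evidence is limited to one dose in human airway smooth muscle, so she should assay unlabelled sister fibroblasts. That supplies both the native rate and the size of any bias, for which no general correction exists.

To pair volume with activity, she should change labels:

1. Apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, then wash. This matrix label is not known to alter the rate.
2. Image evenly labelled cells in 0.5 µm slices, and divide mitochondrial volume by cell volume.
3. Run the reaction, reading optical density at 570 nm every 15 seconds. Fit the linear portion and subtract the succinate-free slope.
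4. Confirm that imaged GFP cells match unlabelled fibroblasts, using 20–30 of each.

She should keep the old volumes separate, because GFP tends to give larger ones than MitoTracker.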